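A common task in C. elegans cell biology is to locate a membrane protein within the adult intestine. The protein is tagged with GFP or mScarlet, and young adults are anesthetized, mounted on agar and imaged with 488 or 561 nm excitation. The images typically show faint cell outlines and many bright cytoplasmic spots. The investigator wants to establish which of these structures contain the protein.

Live images mislead because gut granules fluoresce without any tag. Immerse the worms briefly in 95°C water, without fixatives or levamisole, and cool promptly. Pilot a few seconds to a minute, keeping the shortest effective exposure. This nearly eliminates gut autofluorescence at both wavelengths, while membrane-anchored reporters generally retain their brightness and position. Soluble, peripheral membrane, nuclear interior and mitochondrial reporters survive poorly, and the lumen becomes rounder, so study those live. Because the evidence is limited, compare every reporter with live siblings at identical settings, including untagged worms under both conditions.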